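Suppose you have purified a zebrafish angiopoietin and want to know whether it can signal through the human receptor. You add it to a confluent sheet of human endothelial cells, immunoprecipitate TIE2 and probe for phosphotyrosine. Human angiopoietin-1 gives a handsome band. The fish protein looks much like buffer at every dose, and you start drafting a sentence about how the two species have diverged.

That sentence has to wait. A feeble ligand may switch on TIE2 only at cell junctions, and your blot averages the entire cell. Quadruple a tenth of the baseline signal, and the total rises just 1.3-fold. So stain treated, confluent cells for phospho-TIE2 and total TIE2. Trace junctions without looking at the phospho channel, subtract background, and divide phospho by total within each tracing. If that ratio beats buffer consistently across at least three independent experiments, your fish protein is an agonist, however dull its lane looks.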